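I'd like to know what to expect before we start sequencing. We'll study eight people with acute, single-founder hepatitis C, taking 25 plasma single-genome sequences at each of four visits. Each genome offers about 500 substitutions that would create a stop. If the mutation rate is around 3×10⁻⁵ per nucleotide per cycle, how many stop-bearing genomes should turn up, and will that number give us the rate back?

A rate predicts how many changes originate, whereas you are asking how many copies will be seen. Those agree only when each change disappears without offspring. Otherwise the copies run ahead.

Your 800 genomes offer 400,000 opportunities, each with a probability of about 10⁻⁵, so expect roughly four new stops, with wide sampling scatter. You may see more carriers than that, because defective hepatitis C genomes can persist, probably sustained by intact ones sharing their cell. If just one of four stops appeared three times, you would count six and raise the rate by half.

To recover the rate, count a stop once per person, however many genomes or visits it appears in. The chance of an independent match among one person's hundred genomes is only about one in four thousand. The exception is host editing, so look for an APOBEC3 signature before merging anything. If present, its target sites need their own rate and positive evidence of descent before repeats are combined. For the remaining sites, pool the visits, count distinct stops, multiply by three and divide by the opportunities at those sites.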